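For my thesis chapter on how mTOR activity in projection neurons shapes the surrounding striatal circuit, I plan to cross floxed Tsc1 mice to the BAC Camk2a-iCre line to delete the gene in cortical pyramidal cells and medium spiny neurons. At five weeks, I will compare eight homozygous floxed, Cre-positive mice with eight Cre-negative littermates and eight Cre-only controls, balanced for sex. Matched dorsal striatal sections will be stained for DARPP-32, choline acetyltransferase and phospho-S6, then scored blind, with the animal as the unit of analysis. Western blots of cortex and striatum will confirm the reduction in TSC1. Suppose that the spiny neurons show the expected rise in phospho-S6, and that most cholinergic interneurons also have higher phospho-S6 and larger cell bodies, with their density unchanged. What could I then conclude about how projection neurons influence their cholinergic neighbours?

Higher phospho-S6 and a larger cell body are exactly what you would expect in a neuron that had lost its own Tsc1. So before reading them as a response to the neighbours, we need to know that the cholinergic cells still have the gene, and nothing in your design tells us that.

We tend to call Camk2a a projection neuron driver because of where the native protein is abundant in adults. But you are using a BAC transgene, whose expression can depart from that pattern, and recombination is permanent. A little Cre, or a brief spell of it at any time in those five weeks, could delete Tsc1 in a cholinergic cell. Even a negative Cre stain at the end would not exclude that.

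Your controls handle other problems well. The Cre-only mice cover effects of the transgene itself, and the littermates cover the floxed allele. Blind scoring by animal guards against bias and inflated sample size, while unchanged density makes selective loss of small interneurons an unlikely explanation. None of these locates the deletion, though. Nor does the western, because cholinergic cells make up only one or two percent of striatal neurons, and their TSC1 would be lost in the signal from everything else.

A real neighbour effect is plausible, since phospho-S6 in these interneurons follows their activity, and their inputs may well change. Still, when most of them show both hallmarks of the deletion, I think direct recombination is at least as likely. As it stands, you could conclude that this cross raises a marker of mTORC1 activity and enlarges cholinergic interneurons, but you could not attribute that to projection neurons. I am sure of that limit, though unsure which explanation will win.

Before breeding the full cohort, take a few five-week mutants and use an in situ probe confined to the floxed Tsc1 exons, together with a cholinergic marker. Run Cre-negative tissue alongside so that you know the transcript is detectable in those cells. If the enlarged interneurons have lost it, the simplest reading is their own deletion. If they retain it while the spiny neurons lose it, you can argue for an indirect effect, whose source could be either cortex or striatum.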